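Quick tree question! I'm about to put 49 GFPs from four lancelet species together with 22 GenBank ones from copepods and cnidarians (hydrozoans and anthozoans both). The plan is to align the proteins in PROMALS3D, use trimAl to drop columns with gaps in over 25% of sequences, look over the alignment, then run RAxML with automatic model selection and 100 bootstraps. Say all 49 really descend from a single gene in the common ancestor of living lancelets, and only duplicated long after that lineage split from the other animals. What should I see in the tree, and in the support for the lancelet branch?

Bootstrap support responds to how consistently alignment columns favour a split. Under the stated history, substitutions accumulated along a long ancestral lineage before any duplication, and all 49 lancelet genes inherited them. Even in a protein of only about 220 residues, that should leave many supporting columns, and trimming gappy positions should preserve most of them.

Sparse outgroup sampling could miss a copepod or cnidarian GFP closer to the lancelet family. Given the premise, however, such a sequence would attach below the first lancelet duplication. It could shorten the stem but would not belong inside the group, and the late duplications mean that a substantial stem would remain. Twenty-two sequences covering copepods, hydrozoans and anthozoans are adequate for this split.

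A very fast-evolving or badly predicted lancelet protein could also be drawn towards the distant outgroups. It would need to have lost much of the shared signal, which is unlikely for an intact GFP and should be conspicuous in the alignment. If the premise were false and the duplications predated the animal splits, lancelet subfamilies could instead group with different outgroups, provided those copies survived and were sampled.

The expected tree has all 49 lancelet GFPs in one clade when rooted on the outgroups, on a distinct, fairly long branch with high support, roughly 90 to 100%. Within it, duplications predating speciation should give subfamilies mixing species, while recent ones give species-specific clusters. Some internal branches and deep outgroup relationships may be poorly supported without weakening the lancelet branch.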